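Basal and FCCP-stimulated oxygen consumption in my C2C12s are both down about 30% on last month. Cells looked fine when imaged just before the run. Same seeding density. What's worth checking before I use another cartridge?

Check cell number at assay time first, because a matching fall in basal and FCCP rates most often means fewer cells, and 30% is easy to miss by eye. Count cells in your pre-run images from both months, or stain nuclei if you kept the plate. If the gap disappears per cell, standardise counting and time since plating.

Then look at the existing traces. Acidification down by a similar amount supports fewer cells, while unchanged or higher acidification suggests a metabolic shift. Odd background wells or starting oxygen levels point to cartridge hydration, calibration or temperature. Weak FCCP alone wouldn't lower basal respiration.

If counts match, review the culture history. C2C12s change with passage, serum lot and any spell of confluence, and partial differentiation last month could have raised those rates. Thaw an early vial if in doubt, and split below about 70% confluence. Also make fresh assay medium at pH 7.4 and 37 °C, matching last month's substrates, typically 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.

If nothing turns up, hydrate the next cartridge overnight and use it to compare current cells with the recovered early vial at two densities, with FCCP at 0.5, 1 and 2 µM. Finish with a Hoechst count so you can normalise each well.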